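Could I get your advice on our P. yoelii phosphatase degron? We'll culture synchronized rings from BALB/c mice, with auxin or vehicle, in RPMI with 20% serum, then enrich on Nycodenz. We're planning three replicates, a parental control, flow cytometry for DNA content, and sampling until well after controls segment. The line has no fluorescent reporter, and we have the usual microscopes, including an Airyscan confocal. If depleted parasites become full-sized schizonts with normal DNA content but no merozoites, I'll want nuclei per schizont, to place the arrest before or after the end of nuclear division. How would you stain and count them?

The obvious method is Hoechst staining and Airyscan stacks, so the question is whether separate DNA spots would represent separate nuclei in your arrested cells. The missing reporter is no obstacle, since fixed parasites stain well. Simple delay is covered by your extended sampling. Multiple infection of one red cell could inflate counts, but visible parasite boundaries would resolve that.

The harder issue is that the phenotype changes how countable the nuclei are. A P. yoelii schizont packs roughly a dozen or more into a few micrometers. In segmented controls, they are compact and parceled into merozoites. Without segmentation, they may remain larger and pressed together, so completed divisions could look like a few lobed masses. Conversely, Plasmodium keeps its nuclear envelope during mitosis, so two separate DNA masses can still share one nucleus. Normal DNA content fits either case. Airyscan improves the picture, but its axial resolution is unlikely to distinguish touching envelopes from narrow connections reliably. You would risk misplacing the arrest in either direction.

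You therefore need to see nuclear boundaries. A histone antibody only shows chromatin again, while nuclear pore staining is too patchy in late schizonts to provide an outline. Ultrastructure expansion microscopy enlarges the cell about fourfold and works with general stains, so it needs no new parasite line.

I would fix the Nycodenz-enriched parasites, expand them, and stain with SYTOX for DNA, BODIPY TR ceramide for membranes and a fluorescent NHS ester for protein, choosing separable colors. Collect Airyscan stacks through whole parasites and count envelope-bounded nuclei in about thirty schizonts per condition per replicate. Score connected DNA masses as one nucleus, recording bridges and spindles as unfinished division. As the one precaution, include vehicle parasites collected during segmentation, because the final divisions normally overlap with budding. Separate nuclei matching mature control numbers would place the arrest after nuclear division, while fewer or connected nuclei would place it before completion. I am fairly confident this will distinguish them.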